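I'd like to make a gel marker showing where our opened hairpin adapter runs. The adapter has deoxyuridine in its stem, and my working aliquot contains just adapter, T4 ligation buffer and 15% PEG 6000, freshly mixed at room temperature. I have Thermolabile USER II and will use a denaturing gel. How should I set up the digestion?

Digesting in another enzyme's mixture does raise a question, since material inherited from a previous reaction can inhibit the next. In a completed, heat-inactivated ligation, USER II opens only about 10% of the ligated product, probably for that reason, and a column is needed first.

That failure, however, concerns product in a ligation that has actually been run. Your tube holds only free adapter, buffer and PEG. Under those conditions, with up to 17.5% PEG 6000, the enzyme cuts about 97%, and your deoxyuridine is already in the favourable position. Add 2 units of USER II directly to 20 µL, incubate at 37°C for 15 minutes, and load it with denaturing dye.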